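A spider that has spent years on a warm shelf in 95% ethanol can still supply RNA for thousands of gene sequences. Drying probably slows breakdown, and software can join overlapping pieces. The general point is that a readout needing only fragments may work long after the intact material is gone.

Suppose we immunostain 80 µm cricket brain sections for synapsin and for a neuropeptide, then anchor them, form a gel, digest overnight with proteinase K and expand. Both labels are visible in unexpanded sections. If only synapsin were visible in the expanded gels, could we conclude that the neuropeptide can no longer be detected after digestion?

That inference equates damage with erasure, which is the error that leaves preserved spiders unused. Digestion corresponds to the years of storage, and any antibody-binding remnants to the RNA pieces. The weaker label may simply have been depleted and diluted below visibility, so we could wrongly give up on a recoverable target.

The conclusion must wait for a second staining. This can substantially raise signal in digested honeybee brain, although a short neuropeptide in cricket may behave differently. Wash away the protease with PBS, repeat the primary at its original strength and duration, wash, and incubate in secondary at 1:250 for two days at 4 °C before expansion. Include once-stained, secondary-only restained and never-given-primary gels. Specific signal in either restained gel would show that something remains to bind.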